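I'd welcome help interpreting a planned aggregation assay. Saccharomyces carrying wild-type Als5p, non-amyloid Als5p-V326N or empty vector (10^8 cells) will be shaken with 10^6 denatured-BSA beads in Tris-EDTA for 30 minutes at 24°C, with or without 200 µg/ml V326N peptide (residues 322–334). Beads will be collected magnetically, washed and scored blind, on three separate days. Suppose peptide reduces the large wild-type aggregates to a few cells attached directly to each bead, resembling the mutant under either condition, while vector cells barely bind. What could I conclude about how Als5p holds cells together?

Your assay usefully separates cells binding to beads from cells binding to each other. You have 100 cells per bead, and a bead a few micrometres wide can directly accommodate only a handful. Large aggregates therefore imply cell-to-cell cohesion, while a few attached cells per bead is what ligand binding alone should give.

The peptide is unlikely to run out. At roughly 1.4 kDa, 200 µg/ml is about 150 µM, or around 10^9 molecules per cell in an assumed 1 ml. Even allowing a generous million adhesins per cell, that is a thousandfold excess, and diffusion into the wall is fast compared with 30 minutes.

That excess does make me consider nonspecific coating of cells or beads. To explain your result, though, coating would have to abolish cohesion while sparing attachment to BSA. Wild-type cells still bind beads with peptide present, and the mutant's binding is unchanged, so general masking fits poorly. The peptide also reproduces the phenotype of a single substitution in the same sequence, which would be quite a coincidence for an unrelated surface effect. A scrambled peptide would test sequence specificity directly, but I wouldn't expect it to overturn the reading.

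You could reasonably conclude that Als5p has two separable activities. Initial attachment to denatured protein doesn't require an intact amyloid-forming sequence, whereas building large aggregates depends on the region around V326. The mutation and peptide together support cohesion through amyloid-like association of Als5p molecules, with the peptide probably competing for or capping those contacts. The assay alone doesn't establish cross-beta structure, or distinguish contacts bridging two cells from contacts that cluster adhesins on one cell and increase their avidity.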